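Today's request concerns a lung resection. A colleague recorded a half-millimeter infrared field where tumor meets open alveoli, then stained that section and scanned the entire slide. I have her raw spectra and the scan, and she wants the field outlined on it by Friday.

Plain mutual information (MI) could drag this field toward glass, even with a background class, because tumor consistently covering glass counts as agreement. I'll mark background from raw absorbance and near-white stain pixels, then cluster the tissue at matched pixel size. Across positions, I'll maximize restricted mutual information, MI + m·log₂(1−α) + b·log₂(1 + αm/b), with α = 0.25 and MI in bits over all labels. Here b is the fraction empty in both images and m the fraction empty in only one. The final term vanishes when b = 0. This gently penalizes tissue on emptiness without dictating which tissue clusters correspond.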